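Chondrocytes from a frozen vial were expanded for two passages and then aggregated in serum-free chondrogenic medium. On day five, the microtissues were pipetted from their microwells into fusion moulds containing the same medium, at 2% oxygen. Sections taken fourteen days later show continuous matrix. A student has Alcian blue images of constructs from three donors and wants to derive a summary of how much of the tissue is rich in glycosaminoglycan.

First establish whether handling could have distorted the staining. When intact microtissues are thawed straight into serum-free medium, the abrupt loss of protein may kill their surfaces and leave pale seams. That situation calls for removing DMSO in high serum and then reducing the serum gradually. Here, freezing involved only single cells, two passages before aggregation. The microtissues were never thawed and stayed in one medium, so the ordinary transfer was appropriate and no extra washes are needed.

The usual measurement follows from the images. Alcian blue binds glycosaminoglycans, and each pixel represents an equal area a. If a section covers N pixels and B of them exceed the staining threshold, its positive fraction is Ba/Na, or simply B/N.

Outline the whole construct, including the joints, and exclude folds and background. Keep the staining conditions, illumination and threshold constant. Average sections within each construct and constructs within each donor, then report the three donor values and their mean. The result describes the extent of stained matrix rather than its glycosaminoglycan concentration.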